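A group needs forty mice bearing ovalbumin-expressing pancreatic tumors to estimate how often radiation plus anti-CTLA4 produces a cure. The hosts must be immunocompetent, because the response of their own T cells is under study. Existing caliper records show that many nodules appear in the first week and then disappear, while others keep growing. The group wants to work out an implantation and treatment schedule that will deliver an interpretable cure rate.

Injecting more cells is the usual remedy, but it leaves graft-rejecting CD8 cells in place. Rejection happens early, whereas antigen persists, so a temporary gap should suffice. Hence, give 200 µg of depleting anti-CD8 intraperitoneally, once, at inoculation. Every graft may then establish, and by about week three, when treatment can start, plentiful CD8 cells with exhaustion markers should have returned.

Cures, however, can depend on the implantation response just interrupted. This combination remains untested three weeks after depletion, so treat undepleted mice too, comparing cures and CD103 on tumor-specific CD8 cells.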